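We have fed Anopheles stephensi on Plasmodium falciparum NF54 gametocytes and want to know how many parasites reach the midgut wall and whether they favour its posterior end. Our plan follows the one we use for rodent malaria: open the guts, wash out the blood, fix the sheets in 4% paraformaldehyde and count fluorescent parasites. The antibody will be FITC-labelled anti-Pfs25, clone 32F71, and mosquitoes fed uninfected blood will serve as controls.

Leave out the paraformaldehyde, because 32F71 apparently does not recognise ookinetes fixed in it. The reason this matters follows from how a count arises:

Expected count = parasites present × fraction detected + background.

An uninfected gut sets the first term to zero, so it measures only background. If fixation brings the detected fraction to zero, a heavily infected gut gives the same reading. Only known parasites can expose this, so split a positive batch and stain it fixed and unfixed. Epitope distortion is the likely cause, though unproven.

Mapping requires both detection and preserved position. Unfixed whole guts provide both for early oocysts. Dissect at 56–62 hours, stain in detergent-free PBS, starting with 30 minutes at room temperature, then wash, orient and image promptly within containment.

Invading ookinetes need an independent stain. Cut complete, oriented 2 µm serial sections at 28–32 hours, stain with Giemsa and count each parasite once. Acetone-fixed smears retain binding but lose position, so they suit only bloodmeal counts.

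Finally, plentiful day 10 oocysts after blank early preparations imply failed detection.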